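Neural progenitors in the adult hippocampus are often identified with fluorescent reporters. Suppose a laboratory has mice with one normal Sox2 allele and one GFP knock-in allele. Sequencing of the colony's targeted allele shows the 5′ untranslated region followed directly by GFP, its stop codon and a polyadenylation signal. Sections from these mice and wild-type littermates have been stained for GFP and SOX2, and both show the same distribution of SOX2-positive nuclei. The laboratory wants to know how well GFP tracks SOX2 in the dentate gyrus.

Count the double-labeled cells and interpret the overlap in the usual way. Co-staining becomes circular when a reporter retains an in-frame piece of the native protein that the antibody recognizes, because the reporter then supplies both signals. Here the sequenced allele encodes GFP alone, so it carries no SOX2 fragment. The normal nuclear staining agrees with this, and the antibody gives a separate readout of protein made from the intact allele.

1. Define the region to be scored and sample sections at regular intervals through it in several animals. Choose fields using a nuclear counterstain, so that bright GFP does not guide the selection.

2. Acquire the confocal channels sequentially. Use wild-type sections to establish GFP background, and sections without primary antibody to judge background from the secondary antibodies. Choose settings that retain dim cells, and keep them constant.

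3. Score cells in single optical planes, since projections can superimpose neighbors. Mark each channel separately before combining the marks, and count each cell once. GFP may fill the whole cell, so ask whether that cell's own nucleus contains SOX2.

4. Divide the number of double-positive cells by the number of GFP-positive cells. This gives the fraction of reporter cells that contain the native protein.

5. Divide the same number by the number of SOX2-positive cells. This gives the fraction of the native population that the reporter captures. Both fractions are needed, because a reporter can label only correct cells while missing many others.

6. Calculate the fractions for each mouse and report their means and spread across animals. Note where singly labeled cells lie. GFP is fairly stable and may linger in cells that have recently switched Sox2 off.

If both fractions are high, conclude that GFP tracks SOX2 in this region at this age, and proceed with the line.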